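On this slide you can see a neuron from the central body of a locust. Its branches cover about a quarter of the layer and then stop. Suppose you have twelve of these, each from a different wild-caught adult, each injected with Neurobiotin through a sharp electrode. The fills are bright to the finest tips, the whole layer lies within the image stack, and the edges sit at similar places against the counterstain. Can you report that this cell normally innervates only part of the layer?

Yes, you can. You would hesitate if all twelve came from one genetic driver line, because a driver can apparently shorten the neurons it labels, and every animal would repeat the error. You would then check other cell types in that line and seek an independent source. But these are wild locusts, and the tracer went in after the neurons had grown. There is no shared driver to have changed them. So divide arbor width by layer width, give the mean and spread across your twelve animals, and report partial innervation.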